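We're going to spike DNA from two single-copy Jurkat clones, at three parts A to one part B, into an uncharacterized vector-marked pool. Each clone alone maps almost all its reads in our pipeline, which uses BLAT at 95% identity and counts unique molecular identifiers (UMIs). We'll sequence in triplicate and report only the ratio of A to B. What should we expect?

Your pipeline has a pass mark, and pass marks can exclude whole classes of real but unusual cases. This one can wipe out even a dominant integration site, probably when its flank differs from the reference, and so inflate every surviving clone's share. That may well happen in your pool.

To mislead you, however, the loss must touch the number you report. A and B both map, and any missing pool clone changes only the total, which cancels in their ratio.

Expect about three to one. Run the pipeline as it stands, divide A's distinct UMIs by B's in each replicate, and report the mean and spread.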